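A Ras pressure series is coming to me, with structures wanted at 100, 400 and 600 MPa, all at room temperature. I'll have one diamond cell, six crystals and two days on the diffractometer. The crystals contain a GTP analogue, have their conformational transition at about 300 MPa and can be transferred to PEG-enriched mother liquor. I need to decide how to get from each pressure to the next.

The intervals look alike on paper, but one contains a change of state. Simple squeezing lets a lattice keep its pattern, whereas a switch asks all its members to adopt a new one. They probably do that together only slowly, and haste leaves a disordered blend.

My awkward interval is from 100 to 400 MPa. If I just keep turning the screws, diffraction will disappear around 300 MPa and take both upper structures with it. My instinct is to creep across, but I have no evidence that creeping works.

The known route for Ras is to wait overnight well before the crossing, which I wouldn't have deduced from the explanation. On day one I'll stabilize a crystal in 55–65% PEG 400 mother liquor, collect at 100 MPa, then go to 200 MPa and stop for 12–16 hours. I won't edge closer, since deterioration is already setting in by 270 MPa. On day two I'll check for pressure drift and step up to 400 and then 600 MPa, collecting at each once the cell dimensions hold still.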